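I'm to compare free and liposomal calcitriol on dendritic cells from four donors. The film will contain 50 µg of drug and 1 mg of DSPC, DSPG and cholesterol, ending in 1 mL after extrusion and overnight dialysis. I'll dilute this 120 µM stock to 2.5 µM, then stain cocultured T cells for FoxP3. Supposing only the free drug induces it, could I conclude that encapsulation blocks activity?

Where does 120 µM come from? It describes what I put in, and two steps that can remove material lie between that and the cells. Anything a carrier fails to hold can leave during cleanup, while the carrier comes through looking normal.

My carrier is mostly DSPC, whose tightly packed saturated chains probably exclude calcitriol, leaving it to be lost at the extruder or in dialysis. The free drug goes through neither. So only the liposomal wells would be underdosed, and I'd be blaming delivery for the inactivity of a drug that was barely present.

Cholesterol-containing DSPC liposomes keep about 2% of their calcitriol, whether anionic or cationic. My 2.5 µM would be roughly 50 nM, so the result would say nothing about encapsulation. I'll substitute unsaturated DOPC, which keeps about 60% with little change in size or zeta potential, and should give a stock near 70 µM. I'll assay aliquots from before extrusion and after dialysis by reversed-phase chromatography, correct for volume changes, and compare the two treatments at equal measured doses.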